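A dye dripped into a mouse's nose to mark lung macrophages can turn up in dendritic cells midway through an allergen challenge, perhaps because they swallow stained cells. The stray signal is temporary, so someone inspecting only before and afterward never sees it. Any passing event can slip between widely spaced observations, and I thought of this on reading your plan.

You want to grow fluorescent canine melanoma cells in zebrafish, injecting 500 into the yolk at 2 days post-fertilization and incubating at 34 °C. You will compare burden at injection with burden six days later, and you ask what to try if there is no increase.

Your six-day gap corresponds to the unobserved challenge period. A wave of growth could come and go like that stray dye, leaving you to abandon a usable line. Mouse melanoma at 31 °C can do this, expanding for three days before a sudden loss that may be immune. Whether dog cells do so needs testing.

I would next photograph the larvae every day, and also inject a matched group in the perivitelline space. Closer sampling alone won't suffice here, because some cells stagnate or wither in yolk while prospering elsewhere, and results vary by lab. Plot area times mean intensity for both sites. If yolk burden peaks, analyze growth on that day. If only the perivitelline grafts expand, change sites.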